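# Handling yearlings in lamb:ewe ratios

When building a population matrix from sheep surveys, biologists usually divide lambs by recorded ewes, trusting a separate yearling column to remove nonbreeders. Yet surveys often record few or no yearlings, even when they count 50 or more ewes. This holds for desert bighorn in the southwestern United States, so check your own records for other species or regions.

The likely reason is that observers record an unknown, varying share of yearlings of both sexes as ewes, diluting the ratio. Yearlings could also be scarce, missed or, if male, recorded as rams.

Start by pooling yearlings with ewes and correcting for them in the matrix. Pooling is unaffected by confusion between ewes and yearlings, and the method changes little if yearlings really are scarce. It is workable, although whether it predicts herd growth better than the usual approach isn't established.

1. **Check your records.** Compare recorded yearlings of each sex with half the previous year's lambs multiplied by plausible survival, allowing for survey coverage. Persistent shortfalls favor pooling.

2. **Pool the denominator.** Calculate recruitment, R, as lambs divided by the total of ewes and all yearlings, whether male, female or unclassified. Adding recorded yearlings lowers the mean ratio modestly, by up to roughly a tenth of its value.

3. **Undo the dilution.** In a female-only, post-breeding matrix, apply R to adult females and 2R to yearling females, then multiply both by the female share of lambs, usually 0.5. Yearling females rarely have lambs, but here they stand in for both yearling sexes in the denominator. The correction is exact when those sexes are equally numerous and the model's yearling share matches the survey's.

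4. **Check the arithmetic.** Before applying the lamb sex ratio, the model should reproduce your lamb count. Suppose a herd has 80 ewes, 10 yearlings of each sex and 30 lambs, so R is 0.30. Applying R only to adults returns 24 lambs, counting yearling females once returns 27, and counting them twice returns all 30. This match is built in, so test projected growth against later abundance estimates.

5. **Check the males.** Use photographs or marked animals to confirm that yearling males enter the denominator, because doubling overestimates recruitment if many do not. If the sexes enter unequally, first try replacing 2 with one plus the number of yearling males per yearling female in the denominator. This adjustment's performance in practice isn't established, so test its projections.

If recorded yearlings match expectations, keep ordinary lambs per ewe and apply it only to breeding females. If they persistently fall short, pool them and start with a factor of 2, lowering it if males are missing from the denominator.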